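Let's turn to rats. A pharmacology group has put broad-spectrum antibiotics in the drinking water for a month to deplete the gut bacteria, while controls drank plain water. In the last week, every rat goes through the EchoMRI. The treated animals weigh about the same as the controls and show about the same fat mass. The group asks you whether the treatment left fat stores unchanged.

Ask yourselves what else antibiotics do. They enlarge the caecum. In germ-free mice, this scanner can mistake caecal contents for fat, by a little in one animal and a great deal in the next. The evidence is narrow, and whether it carries over to treated rats is uncertain, but your matching readings might be hiding fat loss.

You may want to take the caecum off the body weight. Go ahead, and you still have the same suspect fat number. You may want to cut it out and scan again. In ordinary mice that can drive the fat reading up, so you have traded artefacts.

Make weighed fat your main result. You weigh the rat, lift out the full caecum and weigh that too. Your partner, who hasn't watched and doesn't know the treatment, dissects the interscapular brown, inguinal white and visceral white depots to the same landmarks every time. Compare grams, depot by depot, with body mass minus caecum as your covariate.

Finally, test the suspicion. Put summed depots on the horizontal axis and scanned fat on the vertical. If treated rats lie higher or spread more widely, suspect the caecum.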